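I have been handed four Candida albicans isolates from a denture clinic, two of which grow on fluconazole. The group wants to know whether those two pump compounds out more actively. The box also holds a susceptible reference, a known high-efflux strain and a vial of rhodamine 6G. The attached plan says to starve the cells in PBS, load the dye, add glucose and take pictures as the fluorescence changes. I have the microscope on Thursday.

I should follow the plan as written, loading in PBS and then adding glucose. Starvation leaves the pumps short of energy, so both reference strains should fill with dye. Feeding them restarts export, and the high-efflux strain should fade faster.

Is there any reason to change the medium? There would be if I were imaging a coumarin-tagged azole. That kind of probe can leave even susceptible cells dark in PBS, with or without glucose, probably because visible accumulation needs growth. I would load it in rich medium and limit the exposure, since it is an active drug that can increase its own uptake. But my vial is rhodamine 6G, which loads well into starved cells. Moving it to rich medium could cost me the signal altogether.

So I will starve and load all six strains together, wash them, and record their starting brightness. Then I will split each suspension, give one half 2% glucose, and follow background-subtracted intensity at fixed settings. The extra loss with glucose is my measure of energy-dependent efflux.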